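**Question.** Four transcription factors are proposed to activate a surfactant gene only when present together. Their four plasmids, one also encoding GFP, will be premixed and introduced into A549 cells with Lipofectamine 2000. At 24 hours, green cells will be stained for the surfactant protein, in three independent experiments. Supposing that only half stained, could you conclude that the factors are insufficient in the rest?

**Model answer.** The inference presumes that every marked cell underwent the entire manipulation. If some did not, failure of the treatment is mistaken for failure to respond. Similarly, one Cre driver labels many mouse interneurons that retain the receptor it should delete, making deletion seem less consequential.

Here, unstained green cells may simply lack a factor. One could wrongly invent a resistant subpopulation or a missing fifth factor.

The conclusion is therefore unjustified. In this system, only about a third of expressing cells detectably express all four plasmids, although cells take up thousands of copies. The cause is unknown, and raising the DNA dose does not help. An estimated 40–65% of green cells would be complete, which could explain the whole result. Repeat with a distinct reporter on every plasmid, set each threshold on a control lacking that plasmid, and score surfactant staining among cells positive for all four.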